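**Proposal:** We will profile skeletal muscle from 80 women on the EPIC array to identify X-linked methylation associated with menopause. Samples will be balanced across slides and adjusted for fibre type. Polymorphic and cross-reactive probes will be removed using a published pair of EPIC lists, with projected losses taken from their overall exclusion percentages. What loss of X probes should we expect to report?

**Review:** The projection assumes that a catalogue is equally complete in all its parts. An overall percentage is dominated by the largest parts, and would barely move if a small one had been left out. Since X carries only a few percent of the probes, your percentages essentially describe the autosomes.

If your polymorphic list omits X, you will overestimate the loss and describe unscreened probes as filtered. I can't say that it does, but on the 450K the Chen 2013 polymorphic list flags nothing on either sex chromosome, probably because of the reference version used. Its cross-reactive partner covers both, so one member of a pair cannot vouch for the other.

Please replace the projection with a count. Intersect each list separately with your EPIC manifest and tabulate unique probes by chromosome. If X is empty, move to a recent annotation that demonstrably includes it. For orientation, about 150–180 X probes, or 1–2%, are flagged on the 450K at minor allele frequencies above 1%. EPIC's number will differ, so quote your own, with the reference version and threshold.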